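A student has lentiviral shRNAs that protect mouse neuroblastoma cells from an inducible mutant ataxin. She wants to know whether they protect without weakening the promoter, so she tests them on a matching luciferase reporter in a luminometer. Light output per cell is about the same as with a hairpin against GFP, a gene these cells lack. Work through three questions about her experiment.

1. What is the usual reading, and its flaw? Matching the GFP hairpin is taken to mean no effect. Yet that hairpin might lower luciferase by silencing a host gene, concealing equal losses among her hits.

2. What should she add? She needs untransduced cells and an unrelated control hairpin, induced identically in independent experiments.

3. How does she interpret them? Agreement among all three supports her reading. If only the GFP hairpin is low, she replaces it and retests. Equally low hairpins suggest a general treatment effect, requiring dose-matched controls.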